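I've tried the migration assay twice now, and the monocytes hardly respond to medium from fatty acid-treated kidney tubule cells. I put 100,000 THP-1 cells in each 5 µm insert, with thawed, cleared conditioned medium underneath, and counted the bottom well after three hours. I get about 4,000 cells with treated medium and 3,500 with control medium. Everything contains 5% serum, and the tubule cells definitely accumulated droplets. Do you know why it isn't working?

My best bet is that the 5% serum is masking a modest signal. It drives background movement and its albumin blunts fatty acid stress. Without a positive control, though, you can't yet separate a weak medium from unresponsive cells.

These are the causes I'd consider, in order.

1. Serum is narrowing your window. After treatment, wash the tubule cells and collect for 24 hours in serum-free medium with 0.1 to 0.5% fatty acid-free BSA. Rest the THP-1 cells in that base medium for two hours and use it in the insert. This also removes leftover fatty acid.
2. The THP-1 cells are responding poorly. Use low-passage, mycoplasma-free cultures kept below about 800,000 per mL, since responsiveness drifts with crowding and passage.
3. The tubule cells aren't making much chemokine. Droplets show storage, which can be protective, and oleate in particular loads cells with little inflammation. If it suits your question, try 150 to 300 µM palmitate for 24 hours against matched BSA, checking viability. Collect in half the volume and freeze single-use aliquots.
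4. You are missing migrated cells. Stain the membrane underside after swabbing the top, or detach those cells with EDTA and include them in the count.

One plate should sort this out. Run triplicates of base medium, CCL2 at 10 and 50 ng/mL, the same CCL2 doses with 5% serum, and both conditioned media. Keep your pore size, cell number and timing, and check for bubbles under the inserts. Measure CCL2 in the conditioned media by ELISA too.

If CCL2 gives a severalfold response only without serum, serum is the problem. If it fails in both, thaw new THP-1 cells or use primary monocytes. If it works and your media remain alike, use medium from TNF-treated, washed tubule cells as a positive control. A response to that, with no CCL2 rise after fatty acid, suggests your treatment really produces little attractant.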